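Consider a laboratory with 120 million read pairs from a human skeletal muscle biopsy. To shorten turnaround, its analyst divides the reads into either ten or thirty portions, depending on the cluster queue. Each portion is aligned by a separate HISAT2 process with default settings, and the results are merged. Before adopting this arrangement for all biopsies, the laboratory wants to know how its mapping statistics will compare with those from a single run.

Expect roughly 1–2% more unique reads, about a tenth fewer secondary alignments, and an alignment rate that rises by less than 0.1 percentage point.

The direction may be surprising. HISAT2 reuses splice sites found in earlier reads, so a process with less evidence might seem bound to leave more ties unresolved. However, learned junctions appear mainly to supply additional placements. A process that never learns a junction can miss a read's second placement and call the first unique. The gain therefore does not demonstrate better accuracy.

To measure the effect, align the sample whole, in ten portions and in thirty. For unique reads and secondary alignments, calculate 100 × (merged − unsplit) / unsplit. Test both extremes, because the shifts grow more slowly than the number of processes. Match unique reads by name and mate to count changed locations, and compare mismatch rates.

These expectations rest on limited evidence, and the mechanism is inferred, so investigate reversed or much larger shifts. For routine work, use a few multithreaded processes and divide every sample alike.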